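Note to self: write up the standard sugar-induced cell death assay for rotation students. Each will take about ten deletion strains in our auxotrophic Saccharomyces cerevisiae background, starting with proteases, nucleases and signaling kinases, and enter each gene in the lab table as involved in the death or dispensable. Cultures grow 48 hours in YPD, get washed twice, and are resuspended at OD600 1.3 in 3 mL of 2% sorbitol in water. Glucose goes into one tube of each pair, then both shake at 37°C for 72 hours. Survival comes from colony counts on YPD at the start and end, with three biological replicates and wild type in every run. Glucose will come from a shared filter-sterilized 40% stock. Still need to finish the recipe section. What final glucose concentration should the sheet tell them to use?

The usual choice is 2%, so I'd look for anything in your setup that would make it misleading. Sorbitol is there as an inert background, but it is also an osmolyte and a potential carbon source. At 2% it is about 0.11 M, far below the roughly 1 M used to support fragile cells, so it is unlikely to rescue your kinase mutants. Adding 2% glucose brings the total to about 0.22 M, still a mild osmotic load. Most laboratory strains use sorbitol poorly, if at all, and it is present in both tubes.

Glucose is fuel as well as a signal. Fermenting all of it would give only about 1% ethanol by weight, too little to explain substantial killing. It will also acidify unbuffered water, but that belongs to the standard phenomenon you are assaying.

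So 2% should produce the death you want, but would a gene get the same verdict at another dose? Your table assumes so. Colony counts record only that cells died, and two concentrations could kill wild type equally while depending on different genes. To find that out, you'd have to compare the mutants at both.

I can't get from that possibility to a concentration by argument. The rest is an empirical property of stationary yeast in this assay. About 10 mM glucose kills as thoroughly as 2%, which is 110 mM, but is much easier to rescue. Deleting YCA1, NUC1 or STE20 protects strongly at the lower dose and not detectably at the higher, and those are just the kinds of gene your students will start with. The reason isn't established, and the threshold may shift with strain background.

I'd write 10 mM, or 0.18%, which is 13.6 µL of your 40% stock in 3 mL, with water in the partner tube. Check once that it kills your wild type as fully as 2%, with countable survivors, and raise it only as far as needed. Have students add a 2% tube, using 158 µL, as a harsher comparison. A deletion that protects only at the low dose goes in the table as involved, with that dependence noted.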